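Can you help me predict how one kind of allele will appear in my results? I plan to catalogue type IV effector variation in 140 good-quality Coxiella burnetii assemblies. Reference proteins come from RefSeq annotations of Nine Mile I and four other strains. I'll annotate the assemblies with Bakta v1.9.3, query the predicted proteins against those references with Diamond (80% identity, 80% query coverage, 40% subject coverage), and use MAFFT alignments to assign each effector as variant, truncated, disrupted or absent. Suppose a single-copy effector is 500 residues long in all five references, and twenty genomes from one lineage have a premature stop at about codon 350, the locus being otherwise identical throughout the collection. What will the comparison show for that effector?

You would expect a truncated allele in those twenty genomes. The predicted protein of about 350 residues matches the reference at essentially 100% identity, with 100% query coverage and 70% subject coverage, comfortably passing all three filters.

Could Bakta call the gene differently from RefSeq and make it seem absent? It would have to miss the reading frame or shorten it to under 200 residues. Such disagreements mainly affect short or ambiguous genes, whereas this is roughly 1,050 bases of ordinary coding sequence with its original start and upstream region intact. A slightly different start would barely change coverage, and a different product name is irrelevant because you search by sequence. If the remaining tail is called as a separate protein, it covers at most about 30% of the reference and is filtered out.

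The straightforward prediction holds. The effector will be present in all 140 genomes, full length in 120 and truncated in the twenty from that lineage, whose MAFFT alignments will lack roughly the last 150 residues.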